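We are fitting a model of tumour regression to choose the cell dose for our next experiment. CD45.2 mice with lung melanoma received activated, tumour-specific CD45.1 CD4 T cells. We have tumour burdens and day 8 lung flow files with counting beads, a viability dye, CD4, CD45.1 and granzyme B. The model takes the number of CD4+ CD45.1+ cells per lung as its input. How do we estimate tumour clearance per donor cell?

Start by deriving the denominator. Within a week, many activated donors in tumours can lack CD4 while retaining CD45.1. If that fraction is f, then N donors give a CD4-gated count of N(1 − f). Clearance per cell is therefore inflated by 1/(1 − f), doubling if half are missed. The omitted cells also tend to carry more granzyme and kill better, while co-producing cytokines less often.

Before fitting, regate each lung on live CD45.1+ singlets and use that total as N. Only then split by CD4, reporting counts and granzyme B for both subsets.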